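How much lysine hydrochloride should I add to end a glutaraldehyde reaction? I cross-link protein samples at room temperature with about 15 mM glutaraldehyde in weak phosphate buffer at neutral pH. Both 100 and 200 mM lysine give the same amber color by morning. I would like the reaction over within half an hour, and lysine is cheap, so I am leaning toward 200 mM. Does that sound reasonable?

Try 50 mM first, and measure the speed before committing. Matching colors by morning only show that both tubes finish in the same place. The hydrochloride adds salt along with amine, and that can slow things enough for 200 mM to lag behind even 20 mM.

Bring your stock to the reaction pH and set up replicate, clear mixtures containing 20, 50, 100, 150 and 200 mM lysine under your usual conditions. Add a set with 50 mM lysine and 150 mM NaCl. If that set drifts toward the 200 mM curve, salt is contributing.

Follow baseline-corrected absorbance at 437 nm at five-minute intervals through your half hour, and again after one and 24 hours. Calculate X(t) = A(t)/A∞, where A∞ is the late value common to the high doses. Use it for every tube, because low doses may never finish. Pick the largest X at 30 minutes, and wash your samples afterward, since conversion will probably be incomplete.

The suggested dose is thinly supported, and color misses colorless adducts. If timing is critical, let a direct aldehyde assay decide.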